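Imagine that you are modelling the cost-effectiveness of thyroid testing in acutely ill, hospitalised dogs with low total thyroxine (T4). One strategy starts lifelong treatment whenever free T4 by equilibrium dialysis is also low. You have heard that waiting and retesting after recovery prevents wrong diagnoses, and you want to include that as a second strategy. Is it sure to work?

**1. Does waiting avoid false diagnoses caused by acute illness?**

Yes, provided that the illness resolves. These dogs can have low dialysis free T4 without hypothyroidism, so immediate treatment commits some to needless lifelong costs. Retesting two to four weeks after discharge is workable, although it has not been shown to beat other schedules.

**2. Which input needs the most care?**

The false low rate does, because it differs widely between laboratories. Obtain your laboratory's proportion, p, of normal free T4 results among sick dogs with low total T4 later cleared of hypothyroidism. Pooling all sick dogs inflates p. Immediate treatment then wastes N × (1 − p) × C, where N counts the tested dogs without hypothyroidism and C is the lifetime treatment cost.

**3. Is waiting necessarily the best value?**

That depends on p and your costs, including repeat visits and delayed treatment of true cases. Make retesting the default strategy, and run the model across the reported range for p, about 0.40 to 0.97, until local figures arrive.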